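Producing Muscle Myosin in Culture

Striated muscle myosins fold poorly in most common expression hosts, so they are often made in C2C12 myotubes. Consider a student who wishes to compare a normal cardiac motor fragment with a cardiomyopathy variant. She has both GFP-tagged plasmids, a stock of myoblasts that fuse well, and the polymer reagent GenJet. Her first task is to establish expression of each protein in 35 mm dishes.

The transfection must preserve the cells' ability to fuse. The manufacturer's method, in which detached cells are treated and replated, compromises that ability and consequently yields little myosin. DNA should instead be delivered to an intact sheet of myoblasts a few hours before differentiation begins.

Grow the culture until it covers about 95% of the dish. Allow complexes of 2 µg plasmid and 8 µL GenJet to assemble in 200 µL serum-free DMEM for 15 minutes at room temperature. Substitute an additional 200 µL serum-free DMEM for the growth medium, and distribute the complexes in drops. Together these volumes just submerge the cells. Following 20 minutes at 37°C, add 2 mL warm growth medium. Wait 3.5 hours, rinse with PBS, and introduce differentiation medium containing 2% horse serum and 1 µM insulin. With daily feeding, expression levels off in about a week.

These timings rest on limited work with one motor fragment, and full-length myosin is untested. Check each new construct by brightfield inspection and a Western blot time course.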